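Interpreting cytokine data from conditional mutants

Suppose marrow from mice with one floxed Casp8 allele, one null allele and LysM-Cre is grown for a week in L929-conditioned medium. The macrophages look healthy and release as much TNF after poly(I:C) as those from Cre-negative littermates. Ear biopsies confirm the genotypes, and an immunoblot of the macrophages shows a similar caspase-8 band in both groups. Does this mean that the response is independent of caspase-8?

These cells still contain caspase-8, so they cannot show what happens without it. Either Cre acted weakly or cells that escaped deletion took over. Flox/null marrow in L929 medium has failed in this way before. Needing only one excision may kill progenitors early, but the medium or floxed construct could instead be responsible.

Flox/flox marrow with a myeloid Cre can yield deficient macrophages in 100 ng/mL M-CSF without necroptosis rescue. Neither change is a proven improvement, and laboratories differ in their results, so the timing idea alone does not justify rebreeding. Routine RIPK1 or RIPK3 blockade has its own cost, since it suppresses some TNF responses to TLR ligands.

Grow marrow from about three Cre-positive and three Cre-negative mice in both media, using flox/flox animals if available. On day 7, compare viable yield, caspase-8 protein, residual floxed allele and LDH release, then repeat LDH after poly(I:C). Set the present TNF result aside, and repeat the experiment without rescue only in cultures with good yield, confirmed deletion and modest death.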